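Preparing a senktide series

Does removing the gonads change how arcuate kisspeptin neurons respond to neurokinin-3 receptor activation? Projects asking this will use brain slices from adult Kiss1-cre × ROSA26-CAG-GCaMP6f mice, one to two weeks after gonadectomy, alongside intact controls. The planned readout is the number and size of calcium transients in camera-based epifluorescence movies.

1. Reserve two or three animals from each group for setup. Controls alone will mislead you, because gonadectomized tissue rests several times brighter, although its indicator protein appears similar and its baseline events are no more frequent.
2. Image both groups identically, without saturating at rest, and compare quiet frames after subtracting background. Then give the strongest planned stimulus. Gonadectomized tissue also reacts more vigorously to 100 nM senktide, so its peaks might hit the camera's ceiling.
3. Accept one light level only if those peaks fit and intact cells stand well clear of noise.
4. Otherwise, equalize resting histograms slice by slice using only the light source. For gonadectomized tissue, start near one third of the control setting and be ready to go much lower. To preserve headroom, keep nine tenths of baseline pixels under 20,000 on the 65,535 scale.
5. Note each power and compare fading, since controls receive more light. Add a common-setting, unsaturated image whenever brightness itself matters.
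6. Calculate ΔF/F0 = (F − F0)/F0 from resting fluorescence F0. Unequal resting calcium could still bias this ratio, so report amplitudes as relative fluorescence changes.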